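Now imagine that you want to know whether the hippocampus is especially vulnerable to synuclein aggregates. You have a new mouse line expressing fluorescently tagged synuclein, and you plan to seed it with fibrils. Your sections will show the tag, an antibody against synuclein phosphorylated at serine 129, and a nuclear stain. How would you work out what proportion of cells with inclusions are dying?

Count pyknotic hosts twice, with and without requiring the antibody signal. In seeded cortex strongly overexpressing A53T synuclein-GFP, a few inclusions can lack that signal, often in pyknotic cells, so watch for an undercount here. Such objects may be unphosphorylated aggregates, engulfed debris or condensed non-fibrillar protein, with no clear front-runner. Separate the cell types too, because in that cortex astrocytes dominate late and non-neuronal hosts far outlive neurons. If your negatives raise the estimate, bind amyloid dye and are unengulfed, try defining inclusions by the tag, scoring phosphorylation second.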